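When does a dark cell count as a negative? I've been reading about mouse hearts just after infarction, where a reporter for the activation protein αSMA misses most fibroblasts that contain it, probably through delay. Bright cells are mostly genuine, which makes the tool look trustworthy. But being right about the positives says nothing about completeness.

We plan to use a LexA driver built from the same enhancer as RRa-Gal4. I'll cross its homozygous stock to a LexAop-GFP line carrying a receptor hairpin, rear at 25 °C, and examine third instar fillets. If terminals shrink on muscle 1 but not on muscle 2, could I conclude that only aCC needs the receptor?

I'd be letting success in one cell certify delivery to another, although a cell that escapes treatment looks unaffected whatever it needs. Here aCC would be the bright fibroblast, and RP2 possibly the missed one. I could invent a difference between the neurons.

RRa-Gal4 gives me grounds for suspicion. In third instars, one driver-GFP copy can mark only aCC (muscle 1), while two add RP2 (muscles 2, 9 and 10). Even that varies between labs, and LexA may differ.

So I couldn't conclude it. I'll treat the outcross as aCC-only, breed larvae homozygous for the driver, and compare both dosages with GFP and HRP staining. Before interpreting muscle 2, I'll confirm receptor loss in RP2 itself.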